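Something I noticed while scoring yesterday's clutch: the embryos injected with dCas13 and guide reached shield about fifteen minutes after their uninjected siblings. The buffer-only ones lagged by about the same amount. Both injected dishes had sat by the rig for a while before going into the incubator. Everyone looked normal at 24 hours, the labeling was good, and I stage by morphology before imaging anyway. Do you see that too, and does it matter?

A lag that small is common after injection, and it doesn't matter for your experiment. The buffer-only embryos were equally delayed, so there is no sign that dCas13 or the guide is responsible. Normal morphology at 24 hours and good labeling are reassuring too.

The likeliest explanation is the time beside the rig. Zebrafish develop noticeably more slowly at room temperature than at 28.5°C, and roughly 45 minutes to an hour in a cool room could account for your fifteen minutes. The injection itself may add a little. Since you stage by morphology, you are already correcting for either.

If you'd like the dishes to stay in step, a few habits help:

1. Keep the uninjected siblings beside the injected ones, and move them all into the incubator together.
2. Inject in small batches and transfer each promptly into prewarmed medium, since a cold dish takes a while to warm up.
3. Keep the density similar, at around 50 embryos per 90 mm dish.

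I'd only look further if the dCas13 embryos began falling consistently behind the buffer controls, or showed stalled epiboly or more deaths, in which case I'd lower the dose. Otherwise, keep yesterday's data and carry on as you are.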